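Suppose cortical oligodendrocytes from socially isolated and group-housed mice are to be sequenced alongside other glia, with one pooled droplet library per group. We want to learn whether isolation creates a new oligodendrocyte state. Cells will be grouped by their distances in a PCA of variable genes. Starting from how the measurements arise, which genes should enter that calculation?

The usual filter removes mitochondrial, ribosomal, sex and dissociation genes, but misses Cmss1 and Cdk8, which can run higher in one library across cell types.

Assume, for this derivation, that scaled expression equals cell state plus a library offset plus independent noise. Offsets differing by a and b for these genes add a² + b² to the expected squared distance between cells from different libraries. Omitting both removes that term, whatever its cause. Housing coincides with library, so their effects are inseparable.

Therefore, drop both from the variable features before PCA, keep their counts, and require replicate libraries before attributing either to isolation.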